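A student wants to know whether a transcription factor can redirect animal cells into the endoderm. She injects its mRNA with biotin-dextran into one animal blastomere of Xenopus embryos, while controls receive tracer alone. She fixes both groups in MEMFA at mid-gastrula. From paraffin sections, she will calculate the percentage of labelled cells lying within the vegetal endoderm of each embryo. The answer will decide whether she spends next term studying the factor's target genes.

**1. How could routine processing mislead her decision?**

Small specimens usually get about 30 minutes in xylene to limit brittleness. Dense yolk may still contain alcohol by then, preventing wax from entering. If the endoderm falls out, its labelled cells go uncounted, and she could dismiss a real effect.

**2. How should she prepare the embryos?**

She should **clear for 12–16 hours**, which is reported to help yolky stages section and leaves her tracer detectable. After at least an hour's fixation, she uses 70% ethanol for 24 hours, absolute ethanol for one hour and absolute isopropanol for one hour. Pure xylene follows overnight at room temperature. She then infiltrates with paraffin at 65°C for one hour, embeds, and cuts at 8–10 μm.

**3. What should she verify before trusting her percentages?**

The benefit is unquantified and its mechanism unproven, so she should first confirm that spare siblings keep their vegetal yolk and blastocoel roof. If centres drop out, she should suspect insufficient dehydration, clearing or infiltration before blaming long xylene exposure.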